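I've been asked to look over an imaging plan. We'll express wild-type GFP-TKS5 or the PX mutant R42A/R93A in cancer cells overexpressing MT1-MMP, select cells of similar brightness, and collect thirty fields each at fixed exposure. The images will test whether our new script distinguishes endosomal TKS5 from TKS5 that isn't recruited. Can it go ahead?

Here is a borrowed mutant with no test of its remaining functions. Such constructs can carry two defects, with the advertised one taking the credit. An influenza polymerase mutant made to lose cap binding also loses a host contact, which probably contributes to its faster movement.

Ours certainly has two. R42A takes away detectable lipid binding, and R93A takes away MT1-MMP association and recruitment, so together they exaggerate the importance of lipids.

For that to hurt us, though, we'd have to be inferring why the protein leaves endosomes. We're asking only whether software can see that it has left. The double mutant supplies unrecruited protein whichever interaction is responsible.

I'll approve the plan as written, run both image sets through identical settings, and record how well the script separates them.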